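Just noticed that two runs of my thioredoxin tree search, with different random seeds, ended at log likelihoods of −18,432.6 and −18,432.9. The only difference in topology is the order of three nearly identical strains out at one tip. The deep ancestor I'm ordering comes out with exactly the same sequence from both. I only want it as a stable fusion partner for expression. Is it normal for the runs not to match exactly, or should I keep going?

Yes, that is normal, and you can stop and order the gene. Tree searches are heuristic, so different seeds often finish at slightly different solutions. A gap of 0.3 log likelihood units is negligible, and nearly identical strains contain too little information to settle their branching order. Since both runs give the same ancestor, that uncertainty has no bearing on your construct. Keep the higher-scoring tree, at −18,432.6, and save the alignment, model and seed for your methods.

For a fusion partner, what matters is how the protein behaves. I would codon-optimize it for your host and put it at the N terminus, with a His tag, a short flexible linker and a TEV or 3C protease site before the target. Keeping the tag on the thioredoxin side lets you remove the partner with a second nickel pass after cleavage. Before submitting the order, check that gap-rich alignment columns have not left spurious insertions or ragged ends in the ancestor, since some programs assign a residue to every column.

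When it arrives, run a small expression test beside an ordinary E. coli thioredoxin fusion, if you have one, and compare the soluble fractions. Check that the target also stays soluble after cleavage, because a very stable partner can keep a poorly folded passenger in solution.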